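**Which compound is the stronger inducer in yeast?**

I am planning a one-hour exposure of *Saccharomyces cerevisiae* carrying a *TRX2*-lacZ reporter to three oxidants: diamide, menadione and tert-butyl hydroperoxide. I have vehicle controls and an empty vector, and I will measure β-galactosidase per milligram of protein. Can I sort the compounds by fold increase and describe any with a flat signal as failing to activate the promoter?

**Best answer**

All three compounds are oxidants, and your readout is an enzyme that has to be made and stay active during the exposure. In *Mycobacterium smegmatis*, cumene hydroperoxide makes an *ahpC*-lacZ reporter understate its mRNA response, and a derepressed version dips while mRNA rises slightly. That isn't an established result for yeast, but a similar effect could scramble your order or hide an inducer, with both controls looking normal.

Start by giving untreated reporter extract an hour with each compound or vehicle, alongside compound-only blanks. Any compound that lowers activity needs an mRNA readout.

For the rest, measure activity and lacZ mRNA in the same treated and control flasks from at least three independent cultures. Use quantitative RT-PCR with a reference unaffected by treatment and controls omitting reverse transcriptase. Take ΔCt as lacZ minus reference threshold cycle. Assuming near-perfect efficiency, induction is 2^(ΔCt control − ΔCt treated).

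If background-subtracted enzyme ratios match with scatter smaller than the differences you need to resolve, keep them. If any compound fails, rank all three by mRNA.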